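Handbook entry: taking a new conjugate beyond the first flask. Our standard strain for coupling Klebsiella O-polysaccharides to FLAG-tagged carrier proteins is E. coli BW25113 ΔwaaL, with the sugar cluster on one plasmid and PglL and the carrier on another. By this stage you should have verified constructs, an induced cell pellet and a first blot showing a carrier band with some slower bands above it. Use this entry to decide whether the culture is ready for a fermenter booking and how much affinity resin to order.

1. **Read the full genotype.** BW25113 is a K-12 derivative. A broken wbbL stops it making O-antigen, and deleting waaL stops diversion of glycan into lipopolysaccharide. Neither change removes the other native O-antigen genes, which can still impede conjugate production.

2. **Quantify conversion in this strain.** On an unsaturated anti-FLAG blot, subtract background and calculate G/(G+U), taking the entire ladder as G and bare carrier as U. Check the ladder against glycan antiserum and a PglL-free control. Never substitute someone else's figure, because waaL-only hosts range from poor to excellent.

3. **Confirm that the polysaccharide is made.** Immunostain a ligase-positive strain carrying the cluster. This rules out failed synthesis, although it says little about transfer.

4. **If conversion is low, try deleting wbbH through wbbL first.** This step can matter most. In an affected system it can take the carrier from mostly bare to mostly glycosylated, whereas extra resin would mainly collect more bare protein. Use lambda Red and excise the marker. Retain wecA and any precursor genes the pathway needs. If conversion is already high, skip to step 6.

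5. **Grow parent and mutant side by side.** Use the same plasmids, add 1 mM IPTG at OD600 0.6-0.8, and harvest after 10-12 hours at 30 °C. The comparison is necessary because the benefit is known for few systems, and a pathway that relies on a deleted enzyme could get worse. Neither the responsible gene nor the mechanism is known.

6. **Assay sugar in the purified conjugate, per litre of culture.** A strain that simply makes less carrier can look better on a blot without giving more product. Order resin from the pilot yield of the strain you will actually use.

7. **If conversion is still low, examine glycan supply and expression balance.** Too little oligosaccharyltransferase can limit transfer in any background, so resolve this before booking the fermenter.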